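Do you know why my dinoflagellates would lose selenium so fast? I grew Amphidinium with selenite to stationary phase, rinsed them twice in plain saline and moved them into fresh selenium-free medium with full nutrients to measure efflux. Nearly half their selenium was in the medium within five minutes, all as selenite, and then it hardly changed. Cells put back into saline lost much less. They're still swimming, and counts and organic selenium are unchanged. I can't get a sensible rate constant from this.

You're most likely seeing selenite desorb from the cell surface. Plain saline can leave it bound, whereas phosphate in the fresh medium probably competes for binding sites, including iron precipitates on the cells. Your saline control argues against simple carryover, and the swimming cells and unchanged organic selenium argue against damage.

To check, split washed cells between saline, saline with phosphate at the medium's concentration, complete medium and phosphate-free medium, all matched for pH and salinity. Release that follows phosphate supports displacement. Phosphate could also trigger export of internal selenite from starved cells, so repeat near 4 °C, where transport should slow far more than desorption. If phosphate makes no difference, test the medium's EDTA and any original pH difference.

For the efflux run, wash three times by centrifugation in cold isotonic NaCl with 2.4 mM NaHCO₃ and 25 mM sodium phosphate at pH 7.5, keeping the washes for a mass balance. In cell extracts, selenite should fall toward a plateau while organic selenium holds steady. Rinse out the phosphate with medium. The cold and high phosphate might disturb live cells, so check motility and compare with two or three five-minute washes in complete selenium-free medium. Then resuspend and sample cells and medium at 0, 15 and 30 minutes and 1, 2, 4, 8 and 24 hours. Fit cellular selenium per mL of culture so that renewed growth doesn't look like loss.

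Your present data can't give a single rate constant because the fast step was over by five minutes. Report that as a rapidly exchangeable fraction and fit the remainder separately, giving an upper limit if it stays flat.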